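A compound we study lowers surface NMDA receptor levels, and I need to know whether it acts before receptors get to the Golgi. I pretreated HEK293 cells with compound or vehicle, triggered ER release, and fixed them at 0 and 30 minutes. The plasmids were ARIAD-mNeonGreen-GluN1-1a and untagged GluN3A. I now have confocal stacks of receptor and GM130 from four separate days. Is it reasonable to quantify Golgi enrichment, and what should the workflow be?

The partner subunit is GluN3A, and that makes Golgi enrichment a sound choice. With GluN2A, receptors can appear at the surface within an hour while GM130 overlap never changes, leaving no rise for an inhibitor to suppress. GluN1/GluN3A concentrates in the Golgi at the 30-minute point you sampled, so proceed with the stacks you have.

First, code the filenames to conceal treatment. Exclude saturated or dying cells by rules set in advance, and trace the boundary of each remaining cell.

Second, segment the Golgi from the GM130 signal, applying one thresholding rule throughout. Look at its shape and area in both groups, because a compound that disperses the Golgi could change the measurement without changing transport.

Third, remove background from the receptor channel and compute E = mean intensity within the Golgi / mean intensity elsewhere in that cell. Try to measure 50 or more cells for each combination of treatment and time, with all four days represented.

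Fourth, make sure E increases after release in the vehicle group. Experience with these assays is not uniform across laboratories, and this comparison establishes that the readout works in your hands.

Fifth, calculate the change in mean log E from 0 to 30 minutes for each treatment on each day. Compare compound with vehicle as four paired observations, since cells from one day are not independent experiments.

Finally, compare total green fluorescence and starting E between treatments, to catch any effect of pretreatment on receptor abundance or distribution.

If the compound blunts the increase while those checks look normal, you have evidence that it acts at or before Golgi arrival. If the increase is preserved, look next at later transport or internalization.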